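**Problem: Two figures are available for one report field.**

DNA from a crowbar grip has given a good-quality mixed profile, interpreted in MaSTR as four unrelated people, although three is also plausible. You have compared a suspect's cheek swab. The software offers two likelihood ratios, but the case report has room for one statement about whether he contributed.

**Fix:** Enter the Overall likelihood ratio (LR), and name it in the template. Confirm that your version defines it as (1/N) × Σᵢ Πₗ LR(i,l), for N unrelated unknown contributors, positions i and loci l. Averaging whole-profile results lets the suspect be any contributor, provided he is the same one throughout.

**Why the labels mislead:** Overall has been called "sub-sub-source", making the "sub-source" Simple LR look appropriate. However, Simple multiplies across loci without tracking position. If only three people left DNA, your fourth component probably offers extra chances to fit. Expect Simple to exceed 1 for uninvolved people even with good DNA, while Overall generally remains below or around 1.

**Verify:** Analyse the grip with both three and four contributors, disclosing any change in conclusion. Simply lowering the count risks excluding a real donor. Repeat runs should agree within roughly tenfold.

**Limits:** The supporting evidence is narrow and does not cover relatives. Measure the inflation yourself by overcounting known mixtures and recording both LRs for many simulated non-contributors.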